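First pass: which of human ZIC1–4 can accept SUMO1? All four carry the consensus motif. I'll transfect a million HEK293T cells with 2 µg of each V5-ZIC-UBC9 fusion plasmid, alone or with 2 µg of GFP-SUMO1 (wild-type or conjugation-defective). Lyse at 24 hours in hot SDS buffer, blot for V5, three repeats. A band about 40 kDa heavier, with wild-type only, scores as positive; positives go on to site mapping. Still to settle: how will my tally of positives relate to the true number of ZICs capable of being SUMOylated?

The fused UBC9 raises the local enzyme concentration and bypasses the need for an E3 ligase, so it could drive modification that rarely occurs naturally. The question, however, is whether each ZIC can accept SUMO1. Tethered UBC9 still needs an accessible lysine and favours the consensus motif that all four carry, so this enhancement suits the purpose.

The added parts also bring lysines of their own. V5 has one, in a poor context, and UBC9 can itself be SUMOylated, which would give the same shift. To inflate the tally, this would have to produce a clear band on a fusion whose ZIC cannot accept SUMO at all. With a consensus site held beside the enzyme, that is unlikely, and site mapping would expose it.

The remaining steps protect the reading. Hot SDS inactivates SUMO proteases and disrupts noncovalent binding, GFP makes the shift easy to resolve, and conjugation-defective SUMO1 controls for effects of co-expression.

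The tally should therefore match the true number of capable ZICs, most likely all four, provided each fusion expresses well. The screen is sound as a first pass. It establishes capacity, leaving the extent of endogenous modification as a separate question.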